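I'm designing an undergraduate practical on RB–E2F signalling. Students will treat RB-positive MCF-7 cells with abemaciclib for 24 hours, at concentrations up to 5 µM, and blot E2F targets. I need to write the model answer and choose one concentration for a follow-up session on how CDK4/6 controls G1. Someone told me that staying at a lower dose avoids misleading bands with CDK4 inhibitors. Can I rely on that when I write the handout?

Most instructors would use the highest dose and promise the faintest bands. With atirmociclib in prostate cancer cells that fails, as several targets partly recover at 4 µM. Abemaciclib in MCF-7 might differ. Going lower is workable, though other kinases may still be affected.

Pilot your series in triplicate, with blots, DNA staining and growth measurements, including RB-deficient cells and a more selective inhibitor. Base the model answer on that. Keep 5 µM unless bands return, G2/M rises or RB-deficient growth slows. In those cases, teach with a lower dose giving suppressed markers and G1 arrest.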